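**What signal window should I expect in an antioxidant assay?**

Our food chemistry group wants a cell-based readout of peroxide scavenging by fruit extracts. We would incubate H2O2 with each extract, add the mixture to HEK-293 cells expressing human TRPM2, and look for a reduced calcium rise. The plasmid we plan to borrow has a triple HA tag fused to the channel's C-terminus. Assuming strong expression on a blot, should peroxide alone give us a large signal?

Expect almost no window. That triple tag nearly eliminates human TRPM2's peroxide response in HEK-293 cells, leaving your extracts little to reduce. Even ADP-ribose gives only small currents. Strong expression is no reassurance, because the impaired channel blots normally and reaches the cell surface.

Introduce a stop codon right after the first HA repeat, which recovers most of the response. Then compare that version with untagged TRPM2, using both peroxide imaging and matched ADP-ribose recordings, with mock cells for background. Start testing extracts once the shortened construct passes.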